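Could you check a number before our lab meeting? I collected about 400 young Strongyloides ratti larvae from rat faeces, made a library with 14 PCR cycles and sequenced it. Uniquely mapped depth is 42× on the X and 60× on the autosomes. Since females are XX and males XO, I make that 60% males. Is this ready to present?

Not yet, because you may have no males. PCR can under-represent very AT-rich DNA, and this worm's X is about two GC percentage points below its autosomes. Females alone can give a depth ratio near 0.7, just like yours.

Prepare replicate libraries from infective larvae, which are all XX, matching your DNA input, polymerase, cycles, platform and filters. Call their X:autosome ratio b. Assuming equal DNA per larva, your male fraction is 2(1 − 0.70/b). Results differ between labs, so measure b yourself before presenting a percentage.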